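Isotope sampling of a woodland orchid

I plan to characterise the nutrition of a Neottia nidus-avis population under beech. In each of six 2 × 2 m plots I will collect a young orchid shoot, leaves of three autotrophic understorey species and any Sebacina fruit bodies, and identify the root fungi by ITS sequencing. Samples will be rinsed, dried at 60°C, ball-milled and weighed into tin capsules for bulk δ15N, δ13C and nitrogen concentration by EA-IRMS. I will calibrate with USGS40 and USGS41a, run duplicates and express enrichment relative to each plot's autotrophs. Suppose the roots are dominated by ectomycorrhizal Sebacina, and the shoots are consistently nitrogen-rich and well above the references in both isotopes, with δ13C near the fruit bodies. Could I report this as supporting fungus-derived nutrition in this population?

I start by asking whether an orchid could show this pattern without feeding on fungi. Young, non-photosynthetic tissue tends to be richer in carbon-13 than mature leaves, and good calibration would not reveal that mismatch. However, the offset is roughly one to three per mil, whereas ectomycorrhizal fruit bodies typically sit roughly five to ten above shaded understorey leaves. Tissue type alone is unlikely to bring shoots up to the fungal value, or to explain strong nitrogen-15 enrichment as well.

Could unusual photosynthesis be responsible? Brighter light or water stress can raise δ13C in a green plant, but Neottia nidus-avis has no green leaves and no meaningful photosynthetic carbon gain. References from the same small plots also limit differences in light and soil. A young shoot may draw on stored reserves, but in this species those reserves were themselves acquired underground, so storage does not provide an independent carbon source.

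Nitrogen concentration is weaker evidence, since young tissue is often nitrogen-rich, and δ15N can vary with rooting depth and nitrogen source. Neither has to carry the argument alone, though, and neither explanation accounts for the carbon. Sampling shoots also avoids directly measuring the fungal coils within the roots.

On the fungal side, ITS sequencing shows presence rather than transfer, and the fruit bodies need not belong to the individuals feeding these plants. That would matter when calculating an exact fungal contribution or naming beech as the ultimate donor. The proposed statement does neither, and ectomycorrhizal Sebacina is the expected partner for this orchid, so its dominance agrees independently with the isotopes.

I would go ahead as planned and report that result as supporting fungus-derived nutrition in this population. I am confident that the risk of misleading readers is low, because none of the alternatives explains the combined pattern in a plant with this biology.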